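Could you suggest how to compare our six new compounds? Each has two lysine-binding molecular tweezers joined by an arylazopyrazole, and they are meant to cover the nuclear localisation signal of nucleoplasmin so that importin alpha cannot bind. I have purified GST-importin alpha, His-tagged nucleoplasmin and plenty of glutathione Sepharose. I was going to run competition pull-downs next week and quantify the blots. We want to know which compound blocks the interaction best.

Compare them by fluorescence anisotropy. Such tweezers can stick to glutathione Sepharose, so pull-downs may hide inhibitors and reward whichever stays dissolved. Preincubate 50 nM Cy5-labelled signal peptide with each compound at 20 µM, testing isomers separately. Add importin last, because tight preformed complexes may resist displacement. Titrate to saturation, holding peptide and compound constant, and fit the quadratic binding equation. Rank by apparent KD divided by the solvent-only KD, treating unresolved values as tied. Evidence for the sticking is limited, so check whether bait-free beads turn yellow or retain nucleoplasmin with each compound.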